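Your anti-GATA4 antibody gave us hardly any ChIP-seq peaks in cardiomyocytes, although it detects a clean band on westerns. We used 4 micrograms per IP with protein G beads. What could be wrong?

The likeliest cause is that the antibody recognises denatured GATA4 but captures it poorly in crosslinked chromatin, which a western cannot predict. Your 4 micrograms is a normal amount, and protein G suits rabbit, goat and mouse IgG.

The quickest test is to blot the input, unbound and eluted fractions from a crosslinked IP, using a light-chain-specific secondary because GATA4 runs near the heavy chain. Alongside it, run ChIP-qPCR at the NPPA and MYH6 promoters and a gene desert, with CTCF and its known sites as a positive control.

- If GATA4 stays unbound, the epitope is probably masked. Limit fixation to 10 minutes in 1% formaldehyde, dilute SDS to 0.1% or less, and incubate overnight.

- If GATA4 is scarce in the input or CTCF also fails, suspect the chromatin. Cardiomyocytes lyse poorly, so dounce to release nuclei, start with about 10 million cells, and shear gently to 200 to 500 bp.

- If GATA4 is captured without DNA enrichment, try 2 mM DSG for 30 minutes before formaldehyde.

- If qPCR shows roughly tenfold enrichment, check library duplication and depth, aiming for 20 million usable reads in both ChIP and input.

If capture remains poor, switch to an antibody with published GATA4 ChIP-seq data, or try CUT&RUN if cells are limiting. Send us the lot number and those results so we can investigate.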